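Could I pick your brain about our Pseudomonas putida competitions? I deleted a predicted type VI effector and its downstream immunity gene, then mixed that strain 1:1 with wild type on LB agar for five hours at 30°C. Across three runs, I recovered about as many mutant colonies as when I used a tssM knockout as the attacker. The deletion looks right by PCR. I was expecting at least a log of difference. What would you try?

I'd first check that your wild type is firing, since P. putida T6SS activity can be modest on LB. Compete wild type and tssM against marked E. coli K-12 alongside your next attempt.

- If E. coli dies, your assay may be too gentle for one effector. Try 10:1 attacker to prey, spotting at OD600 10 on well-dried plates, and sample at 5 and 24 hours. Include salt-free LB, which can expose cell wall damage.
- If E. coli survives, try stationary-phase attackers or a retS deletion to raise activity.
- If only your mutant stays resistant, look for a second immunity copy and check effector expression by RT-qPCR. A strain can also resist its own toxin without any immunity protein.

As a fallback, express the effector inducibly in E. coli with and without immunity, exporting both if the predicted target is periplasmic. If it's toxic, compete E. coli against attackers with and without your effector. Remove their other antibacterial effectors first, since those would mask it, and check they still secrete Hcp.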